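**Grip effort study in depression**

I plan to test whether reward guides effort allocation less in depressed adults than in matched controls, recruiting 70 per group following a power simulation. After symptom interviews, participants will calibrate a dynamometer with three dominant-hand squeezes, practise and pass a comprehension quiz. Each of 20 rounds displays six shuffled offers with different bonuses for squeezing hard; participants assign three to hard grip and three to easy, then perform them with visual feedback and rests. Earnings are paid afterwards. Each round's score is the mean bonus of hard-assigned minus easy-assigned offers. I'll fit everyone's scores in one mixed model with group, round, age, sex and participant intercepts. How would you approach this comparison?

The main question is whether anything besides the use of reward information could shift the score. A dynamometer calibration measures willingness to squeeze as well as strength, so depressed participants might set lower maxima and receive easier targets. That would matter greatly if they chose how many hard trials to attempt. Here everyone assigns exactly three, so the total effort is fixed and placing it on the largest bonuses remains the best strategy whatever the calibration.

Repeated gripping causes fatigue and hand discomfort, and visual feedback could discourage participants who miss targets. However, the score comes from assignments made before each round's squeezes, rather than from force achieved. Rests limit carryover, and shuffling prevents a preference for particular positions from consistently tracking bonus size. Delayed payment could make the bonuses less compelling, but the terms are identical for both groups, and a weaker response to promised reward belongs within the question being asked.

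Misunderstanding could produce near-random assignments, although practice and the quiz address this directly. Some participants may simply rank the bonuses and reach the maximum score, which would reduce sensitivity without itself creating a group difference. Depressed participants might also vary more between rounds than a common residual variance assumes. With equal groups of 70 and the same number of rounds each, the group contrast behaves much like a comparison of participant averages and should tolerate that reasonably well. Participant intercepts account for the repeated measurements.

None of these risks is strong enough to justify a change, so the study should go ahead as planned. Confidence is fairly high that a lower score in the depressed group would indicate weaker guidance of effort allocation by reward. It would not show a lower overall willingness to exert effort, which this design deliberately holds constant.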